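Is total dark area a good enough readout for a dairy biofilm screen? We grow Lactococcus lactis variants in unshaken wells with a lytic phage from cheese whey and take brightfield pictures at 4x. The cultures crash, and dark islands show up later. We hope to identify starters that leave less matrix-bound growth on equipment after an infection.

Brightfield darkness shows where cells are packed, whether or not matrix holds them there. Following lysis, poor matrix producers can form large clumps missing from wild type, so your best starters could look like heavy foulers. Infect a mutant unable to synthesize matrix on the same plate, and adjust segmentation until it scores almost nothing while wild-type colonies remain. If its clumps are clearly bigger, impose one upper area limit throughout. If sizes overlap, stain the matrix instead. This behavior is not established for Lactococcus, so let that control decide whether you need a filter.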